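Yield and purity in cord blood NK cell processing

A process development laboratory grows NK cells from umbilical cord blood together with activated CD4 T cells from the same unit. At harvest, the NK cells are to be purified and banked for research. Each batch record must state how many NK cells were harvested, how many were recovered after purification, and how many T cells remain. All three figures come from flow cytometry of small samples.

Surface proteins do not always stay on the cell that made them. NK cells cultured against activated T cells can take on CD3 and show weak CD4 staining. An assay that calls every CD3-positive event a T cell then understates yield and overstates contamination, so a good batch may be rejected. Purification by CD3 depletion may also remove wanted cells.

Identity should rest on positive evidence, as follows.

1. In development runs, label the NK cells with a tracking dye before combining the populations. Maintain labelled NK-only cultures and T-only cultures alongside.
2. Disperse each sample with EDTA and pipetting. Stain for viability, CD56, NKp46, CD16, CD3 and CD4, add counting beads, and gate live singlets tightly.
3. Select dye-positive cells and confirm their NK markers. For unlabelled batches, or when division has exhausted the dye, select CD56+ cells with either NKp46 or CD16. Some activated T cells express CD56, and some NK cells lack CD16, so neither is sufficient alone.
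4. Set the CD3 and CD4 limits against the T cells in the same harvest. Accept negative and dim cells, and exclude T cell brightness. This is the decisive step, since limits based on NK-only cultures reject real product. Events bright for both lineages are probably conjugates.
5. Use this gate for sorting and for every count. Record 1 − (strict count/inclusive count) for each unit.
6. Express purity as the percentage of live cells with the NK label or markers. Reasonable starting targets are at least 95–98% purity and under about 0.5% T cells or conjugates.

The evidence is narrow and should not be assumed to cover cord blood. Validate the gate by sorting CD3-dim cells, confirming microscopically that they are single, and checking that their CD5, CD4 and CD40LG transcripts are far below those of sorted T cells. If the NK cells show no shift, conventional CD3-negative gating remains suitable.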